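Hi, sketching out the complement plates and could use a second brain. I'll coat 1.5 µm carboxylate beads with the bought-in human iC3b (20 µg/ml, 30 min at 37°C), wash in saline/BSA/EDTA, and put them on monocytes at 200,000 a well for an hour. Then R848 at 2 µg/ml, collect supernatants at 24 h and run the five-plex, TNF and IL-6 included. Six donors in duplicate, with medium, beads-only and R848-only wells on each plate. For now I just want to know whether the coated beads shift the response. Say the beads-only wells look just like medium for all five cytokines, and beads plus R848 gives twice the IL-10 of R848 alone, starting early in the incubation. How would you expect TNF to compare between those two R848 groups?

I'd expect less TNF with beads plus R848. IL-10 is a strong brake on monocyte TNF production, and iC3b engaging CR3 tends to dampen inflammatory TLR responses too.

The thing that could undo that is endotoxin carried in with the protein or beads, since a second TLR signal could raise IL-10 and TNF together. But monocytes respond to very small amounts of endotoxin, and your beads-only wells match medium for all five cytokines, including TNF and IL-6, so that is an unlikely explanation. Timing could also matter, because much of the TNF is made in the first several hours and late IL-10 would miss it. Your extra IL-10 starts early, so it has time to act on what accumulates by 24 hours.

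The straightforward expectation holds, then. Compare the two groups within each donor and look for a partial drop, with the size varying between people. TNF should still be well above medium, but lower with the coated beads than with R848 alone.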